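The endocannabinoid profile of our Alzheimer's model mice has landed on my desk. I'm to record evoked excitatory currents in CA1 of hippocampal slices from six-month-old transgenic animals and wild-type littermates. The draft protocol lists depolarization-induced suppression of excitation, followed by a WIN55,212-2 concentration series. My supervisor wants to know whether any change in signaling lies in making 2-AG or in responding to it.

The tempting inference would be that weak suppression plus a normal WIN55,212-2 (WIN) curve means faulty 2-AG production. But in rat hippocampal cultures, at least one version of HIV Tat produces that very combination while CB1 responses to applied 2-AG and THC are weakened. Labs differ on that finding, and it doesn't tell me what happens in Alzheimer's model slices. It does give me a reason to check.

So I'll add 2-AG curves and THC in both genotypes, with matched stimulation. Culture concentrations may not transfer to slices, so I'll find the working ranges in wild types first. The 2-AG series must run from below half-maximal to well above it, since a saturating dose could hide lost potency.

If WIN is normal but either added agonist is weaker, I can't call the receptors intact. If only 2-AG is weaker, I'll see whether inhibiting monoacylglycerol lipase in both groups removes the difference, which would suggest faster breakdown.

I'm revising the protocol now, and I'll attribute weak suppression to production only if responses to all three agonists are normal.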